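A tiny air pocket in a resin slice can appear as a spot on a gas detector's image, probably because charge builds up and discharges there. It is then counted among the radioactive particles. Its history gives it away, since its signal tends to rise for hours while a long-lived source stays level.

Pollen counters face a similar intruder. Small stained blobs, probably expelled cytoplasm, pass as viable grains and raise the apparent viability, although they are missing from the colour channel that shows every grain. Both tallies grow because looking right is the only condition of entry.

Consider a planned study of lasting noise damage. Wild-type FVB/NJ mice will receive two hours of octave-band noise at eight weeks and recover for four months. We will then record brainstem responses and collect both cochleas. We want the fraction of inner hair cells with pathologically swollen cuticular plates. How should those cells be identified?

Counting protrusions by scanning EM would again admit anything that looks right. The counterpart of the pocket and the blob is a plate that has simply grown older, and including it would exaggerate the lasting injury. In this strain, on evidence from a single colony, healthy plates can be enlarged and knobbed by about four months, and can overlap supporting cells by six. The change is unexplained and occurs despite good hearing.

Pollen blobs can often be excluded by size, but no such cutoff is established for plates. Define normal area and knob frequency from unexposed littermates of the same age, matching cochlear position and viewing angle. Use the second cochlea for radial transmission EM sections, and reserve "pathological" for plates that are discontinuous or displaced. An overhanging plate of unbroken, dense matrix counts as normal.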